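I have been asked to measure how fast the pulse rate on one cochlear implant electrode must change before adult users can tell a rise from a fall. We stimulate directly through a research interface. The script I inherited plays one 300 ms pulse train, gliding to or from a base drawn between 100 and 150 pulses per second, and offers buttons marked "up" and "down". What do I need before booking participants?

Faster pulses sound higher, so I should expect listeners to answer partly by height. Randomizing the base makes height useless without stopping anyone from using it, and steep falls, which start high, may get called "up".

I'll build both glides over one range, from the base to base × 2^(rate × duration), with rate in octaves/s. Each trial will play a reference of random direction, then its copy and its reversal in shuffled order, and ask which differed. Height then favors neither choice. When piloting, I'll plot each direction's accuracy against the base, since opposite slopes would expose remaining bias.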